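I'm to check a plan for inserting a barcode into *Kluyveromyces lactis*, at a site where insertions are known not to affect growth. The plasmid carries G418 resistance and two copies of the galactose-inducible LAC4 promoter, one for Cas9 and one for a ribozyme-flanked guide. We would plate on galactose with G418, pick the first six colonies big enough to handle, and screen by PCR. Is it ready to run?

The obvious worry is that the insertion will make cells sick, but this site is known to be neutral.

What bothers me more is that we're holding a race among cells carrying something expensive, and keeping the winners. Anything that lightens the expense gives a lineage a head start. T cells carrying an HIV reporter show the pattern: those expressing viral genes are probably outgrown, so a late sample overrepresents silent copies.

Our expense is making Cas9 and repairing its cuts. The duplicated promoter could offer a way out, if recombination deleted part of the machinery and left G418 resistance. Our first six colonies would then be enriched for failures, and I'd wrongly blame the donor.

In *S. cerevisiae*, two GAL1 promoters on an editing plasmid tend to give just such large, poorly edited colonies, probably by this route, so one picks small even for a harmless edit. With a single GAL1 promoter, size isn't known to help. I have a different yeast and a different repeat, so I can only suspect the same.

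I'll amend the picking step before we start. We'll plate thinly, wait for the slower colonies, and record sizes before restreaking. Then we'll test twelve small and six large with primers outside the donor arms, sequence clean positives, and favour small colonies in future if they prove more often edited.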